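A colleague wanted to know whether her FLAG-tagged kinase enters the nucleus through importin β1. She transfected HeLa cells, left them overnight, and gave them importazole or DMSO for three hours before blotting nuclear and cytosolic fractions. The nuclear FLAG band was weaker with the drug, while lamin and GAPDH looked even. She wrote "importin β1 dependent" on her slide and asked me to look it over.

Her conclusion is premature. Three hours of importazole can reduce the total amount of a transiently expressed protein, and long-lived markers may hide this. She needs to show that the nucleus lost more than that general decline explains.

I would repeat the experiment at least three times alongside a non-nuclear FLAG protein driven by the same promoter, treating both with drug and DMSO. After checking fraction purity, she should normalise nuclear FLAG to lamin (N) and cytosolic FLAG to GAPDH (C), then calculate R = (N_drug/N_DMSO)/(C_drug/C_DMSO) for each repeat.

The control's cytosolic band estimates the general decline, and its nuclear trace marks background. Her claim is supported if the kinase's nuclear signal is well above background, R stays below one, and the control shows no similar nuclear loss. A slightly fainter cytosolic band would still fit blocked import, whereas equal proportional losses would suggest only less protein.

Evidence for the decline is limited and varies between labs, and the control may not track her kinase. She should therefore compare treated and untreated whole lysates for both constructs.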